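An intervention aimed at one property often takes a second with it, and the first then looks more important than it is. That links two things I've been reading.

Washing lipids out of fixed brain nearly erases the MRI contrast between grey and white matter. Yet the treatment also swells the tissue and can extract iron, so attributing the whole change to lipids probably gives them too much credit.

Likewise, clipping one residue from a protein's terminal 14-3-3 binding site can seem to destroy binding in cells. A synthetic version, supplied with its essential phosphate, binds only moderately worse. In cells, the clipped site is also poorly phosphorylated, and two faults pass for one.

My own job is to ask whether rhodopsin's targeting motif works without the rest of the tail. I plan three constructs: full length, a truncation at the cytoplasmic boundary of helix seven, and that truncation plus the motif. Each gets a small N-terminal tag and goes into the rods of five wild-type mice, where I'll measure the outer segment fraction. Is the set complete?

My truncation corresponds to the detergent wash or the clipped residue. The counterpart of swelling, or of the missing phosphate, is loss of the lysine bordering the helix, which probably fixes its end at the membrane surface. Rhodopsin cut this way lingers in the endoplasmic reticulum, motif or no motif. I'd decide that the larger tail was essential, and my full-length control couldn't correct me, because it restores everything at once.

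So I need to return the small missing piece separately, as the synthetic peptide does. Leaving the reticulum can demand both lysine and motif. I'll add a lysine-only construct and a lysine-plus-motif construct, and look for partial rescue confined to the latter before attributing anything to the remaining tail.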